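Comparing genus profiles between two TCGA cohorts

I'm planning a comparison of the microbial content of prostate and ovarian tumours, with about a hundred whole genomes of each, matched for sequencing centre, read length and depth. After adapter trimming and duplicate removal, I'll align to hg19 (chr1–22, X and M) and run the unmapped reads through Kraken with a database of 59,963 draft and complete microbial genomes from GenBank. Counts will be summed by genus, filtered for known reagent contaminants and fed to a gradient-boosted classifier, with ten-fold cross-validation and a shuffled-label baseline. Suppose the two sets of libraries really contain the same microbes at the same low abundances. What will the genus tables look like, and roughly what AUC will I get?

Follow a fragment of Y chromosome from one of the prostate tumours. It is sheared, ligated and sequenced like any other human DNA, and survives trimming and duplicate removal. At alignment it looks for its origin, but your reference contains only chr1–22, X and M. If it comes from a pseudoautosomal or strongly X-like region, it can settle on X. Otherwise it will often remain unmapped and be passed on as potentially microbial. At typical whole-genome depth, roughly millions of reads per male library could take this route, with essentially none from the ovarian libraries.

Our fragment next meets Kraken, whose database offers no human match. However, some draft microbial assemblies contain stray human sequence, including Y repeats, labelled as the microbe. Shared k-mers then give the fragment a genus name. Even if only a rough 0.1–1% of these reads were assigned, that would add thousands to tens of thousands of counts, concentrated in particular genera and ample to rival a sparse real signal. Other leftover human reads will create false counts in both cohorts, but these ones track sex, and therefore tumour type.

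Nothing downstream removes them. The affected genera need not be reagent contaminants, and matching centre and depth leaves sex untouched. The signal appears in every cross-validation fold, while shuffling the labels destroys it and gives a reassuring baseline near 0.5.

I would expect tables with a shared, partly spurious background, plus a set of genera consistently inflated in prostate and low or absent in ovarian samples. The AUC will probably be roughly 0.95–1.0 despite identical microbes. Before classifying, deplete against a complete human reference including Y, such as T2T-CHM13v2.0, and add human to a cleaned Kraken database. Realign the reads behind the top genera to confirm their origin. With the human signal removed, the AUC should fall towards 0.5.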